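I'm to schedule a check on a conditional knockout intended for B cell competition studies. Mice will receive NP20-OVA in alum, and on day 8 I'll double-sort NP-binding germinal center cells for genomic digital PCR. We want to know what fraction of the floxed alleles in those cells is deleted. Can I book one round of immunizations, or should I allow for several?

Contaminating cells with intact alleles are the obvious worry, but double sorting deals with them.

I do notice that everything hangs on one overwhelming stimulus, which can flatten real differences. A fully lethal dose can make weakened bacteria look normal in insects, probably because they still overrun the host. Twenty NP haptens per ovalbumin will similarly leave so few OVA-specific rivals that a change in competition could be hidden.

That may well happen in these mice, but I'm drawing no conclusion from the balance of specificities. I'm counting alleles inside NP binders, and a deleted allele reads as deleted however few OVA binders lived alongside it.

I'll book one round with NP20-OVA, including Cre-negative littermates as the undeleted reference. I'll sort each mouse separately on day 8 and report deletion per animal for that population.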